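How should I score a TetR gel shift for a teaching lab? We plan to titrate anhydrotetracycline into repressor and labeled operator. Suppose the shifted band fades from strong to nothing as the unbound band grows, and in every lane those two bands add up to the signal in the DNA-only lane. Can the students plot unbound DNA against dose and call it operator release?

Yes. Unbound DNA becomes misleading when a protein precipitates with the probe, as micromolar His-tagged Csa3 does, because a ligand can then increase the free band without visibly reducing soluble complex. In your case the two bands add up to the full input at every dose. That leaves no hidden pool to supply extra probe, so everything gained by the lower band comes from the complex. Have the students divide the unbound signal by the DNA-only total, plot it against anhydrotetracycline concentration, and read the curve as release.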